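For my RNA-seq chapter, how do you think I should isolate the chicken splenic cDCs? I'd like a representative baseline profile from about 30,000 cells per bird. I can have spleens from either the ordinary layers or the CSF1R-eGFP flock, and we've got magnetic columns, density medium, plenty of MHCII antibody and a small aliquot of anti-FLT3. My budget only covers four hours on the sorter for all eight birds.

I'd use the ordinary layers, enrich by density and MHCII beads, then sort on FLT3. A sizeable minority of splenic cDCs show little or no CSF1R-eGFP despite carrying CSF1R, and macrophages express it too, so if you do use that flock, collect cDCs whatever their eGFP signal. MHCII enrichment is only a few-fold because B cells come along, but it stretches both your anti-FLT3 and your sorter time.

Digest minced spleen in 1 mg/ml collagenase D with 0.1 mg/ml DNase I for 20 minutes at 37°C. Collect the interface over 1.077 g/ml medium, then keep everything cold to limit activation. Enrich about 50 million cells using fluorescent anti-MHCII and matching beads, and stain around five million with titrated anti-FLT3.

Sort live, single, FLT3-high, MHCII-high cells through a 100 µm nozzle. Take only the distinct FLT3-bright cluster, since FLT3-low macrophage-like cells are also MHCII-high. At 5,000 events per second, 20 minutes per bird gives 30,000 cells if cDCs make up 1% and you recover half. That leaves 80 minutes for setup and changeovers. Collect into TRIzol LS, keeping the 3:1 ratio, and use a low-input library kit.

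Pilot one spleen on an analyser first, with an FLT3 fluorescence-minus-one control, and check the pellet and flow-through for lost cDCs. If they're below 1% after enrichment, use FLT3 for the bead step instead, antibody permitting. On the day, stagger the culls so each sample waits equally long.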